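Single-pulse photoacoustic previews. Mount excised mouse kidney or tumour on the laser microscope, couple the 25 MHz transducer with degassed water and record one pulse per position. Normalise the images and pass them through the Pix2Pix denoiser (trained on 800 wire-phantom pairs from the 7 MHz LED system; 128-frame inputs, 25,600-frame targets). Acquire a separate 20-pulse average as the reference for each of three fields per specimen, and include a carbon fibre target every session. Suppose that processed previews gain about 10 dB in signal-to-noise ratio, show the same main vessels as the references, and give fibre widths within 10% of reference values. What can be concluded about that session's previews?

That session's previews are fit for locating the main vessels and choosing fields, with about 10 dB better signal-to-noise ratio and fibre widths preserved to within 10%.

The denoiser was trained on wires imaged with a different light source and a much lower transducer frequency, so it could plausibly broaden structures or turn noise into wire-like vessels. A higher signal-to-noise ratio alone would not exclude this, because simply suppressing the background raises it. However, the session's checks test those failures directly. The 20-pulse references are acquired separately and do not depend on the network, so invented or missing main vessels would appear as disagreements in the three fields. Imposing the 7 MHz system's coarser resolution would noticeably widen the carbon fibre. Neither has happened, so the training mismatch has not materially affected the features needed in a preview.

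Accept the previews, and record the gain, vessel agreement and fibre widths with the session's data.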